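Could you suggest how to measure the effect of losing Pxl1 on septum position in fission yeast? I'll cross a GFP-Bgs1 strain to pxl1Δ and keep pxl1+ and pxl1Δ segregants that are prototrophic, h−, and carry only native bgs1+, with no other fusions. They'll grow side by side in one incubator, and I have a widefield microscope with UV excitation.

Unequal growth conditions would be the common concern, but your cultures share theirs. What caught my eye was a tagged protein meeting a mutation, since the combination can behave unexpectedly. One budding yeast cell-cycle mutant reportedly switches from relieving mitotic defects to worsening them when tagged, for unknown reasons.

In fission yeast, GFP-Bgs1 partly rescues the ring sliding and faulty septation of pxl1Δ, which makes Pxl1's role look smaller. But that requires the fusion to be in the cells being scored, and your segregants won't inherit it.

Go ahead with the ordinary comparison. Stain with Calcofluor White, and measure cell length L and the distance d from septum to nearest tip. Calculate the percent offset as 100 × (L/2 − d)/L, and report its distribution and the fraction above 10%. The difference between the genotypes is your effect size.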